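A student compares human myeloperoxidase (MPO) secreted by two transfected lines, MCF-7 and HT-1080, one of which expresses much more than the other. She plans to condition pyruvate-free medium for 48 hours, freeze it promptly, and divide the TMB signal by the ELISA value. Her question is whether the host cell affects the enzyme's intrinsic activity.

Question 1. Why might her ratio mislead her?

It also measures how much MPO survived the culture. Hydrogen peroxide generated there destroys activity for good while leaving detectable antigen. The loss varies by line, omitting pyruvate probably increases it, and prompt freezing cannot undo it.

Question 2. What should she change?

Above all, she should include catalase throughout conditioning, using complete medium kept dark and replaced each day. Beginning near 0.5 µM, she should find a single dose that gives plateau specific activity in both lines. Collected medium receives another 50 nM catalase plus 1 mM PMSF. Because catalase also breaks down the assay's peroxide, she must trap MPO on an antibody-coated plate and wash before adding TMB. The ELISA needs its own wells.

Question 3. How should she interpret the outcome?

She should calibrate both assays with one purified MPO and compare 100 × active MPO / total MPO with and without catalase. Protected values should come close to the standard. If the lines converge, they differed in peroxide exposure. If they stay apart at saturating catalase, the enzyme itself may differ.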